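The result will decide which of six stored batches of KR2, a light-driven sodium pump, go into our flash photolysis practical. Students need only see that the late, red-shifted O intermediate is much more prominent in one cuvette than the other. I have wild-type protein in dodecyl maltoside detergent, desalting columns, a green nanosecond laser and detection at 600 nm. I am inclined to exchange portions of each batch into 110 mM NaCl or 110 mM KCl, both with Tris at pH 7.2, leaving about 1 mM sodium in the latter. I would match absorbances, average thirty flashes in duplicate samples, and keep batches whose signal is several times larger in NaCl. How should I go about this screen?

The leftover 1 mM sodium deserves the first thought, because KR2 pumps protons in pure KCl but can still take up sodium at low concentrations. At pH 7.2, protons are only about 60 nM, so some molecules in our potassium cuvette will probably run the sodium cycle. What we see at 600 nm, however, depends on how quickly O forms compared with how quickly it decays. At 110 mM sodium, it forms in roughly a millisecond and decays several times more slowly, so it piles up. With about a hundredth as much sodium, uptake becomes far slower while decay does not, and O drains away about as fast as it appears. The residual sodium should therefore leave only a small signal.

Could something else absorb at 600 nm and blur the comparison? The early K intermediate is also red-shifted and forms in both salts, but it largely disappears within microseconds, well before the millisecond O peak. The proton cycle can contribute some late red absorbance, but that is weak, and the students only need a clear difference in size.

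We might also get a false contrast if one cuvette held less working protein. However, both portions come from the same batch, pass through the same exchange and are matched in absorbance, with equal pH and ionic strength. Denatured protein loses its visible band near 525 nm, so matching the colour largely matches the folded pigment. KR2 also returns to its resting state between ordinarily spaced flashes, so thirty shots should cost little, and duplicates will expose a stray bad sample.

We can be confident that healthy batches will show a much larger late signal in NaCl, so we should go ahead as planned. We exchange portions of all six into the two buffers, match absorbances, average thirty flashes on each duplicate, and keep the batches whose millisecond peak at 600 nm is several times higher in sodium.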